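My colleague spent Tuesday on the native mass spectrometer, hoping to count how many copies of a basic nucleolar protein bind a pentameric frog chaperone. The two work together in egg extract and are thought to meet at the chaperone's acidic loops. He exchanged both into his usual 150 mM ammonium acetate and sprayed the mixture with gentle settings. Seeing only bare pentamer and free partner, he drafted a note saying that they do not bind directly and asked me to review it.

The conclusion is premature, because ammonium acetate screens charged contacts just as NaCl does. Dropping to 50 mM may not help, and even 20 mM can leave little complex despite activity in extract. He should exchange both proteins into about 5 mM, check solubility, and read the copy number from the masses. That starting point is only thinly supported, so he should then raise the concentration gradually. Since low salt invites nonspecific pairing, he should also test by thermophoresis, at similar ionic strength, whether neutralizing the loops weakens binding.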